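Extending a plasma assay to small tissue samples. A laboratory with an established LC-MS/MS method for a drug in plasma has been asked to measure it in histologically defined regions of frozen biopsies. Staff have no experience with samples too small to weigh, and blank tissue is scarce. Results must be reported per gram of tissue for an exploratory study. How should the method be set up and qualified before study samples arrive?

Collect regions by laser microdissection, calculate mass from area and thickness, and keep your plasma chromatography and transitions. At 10 µm, 1 mm² is about 10 µg, assuming a density of 1 g/mL. Tissue at 1 µg/g then gives just 0.2 ng/mL in 50 µL, so check sensitivity first and pool areas accordingly.

Cut 10 to 20 µm sections onto membrane slides, with minimal OCT. Leave them unfixed and unstained, since solvents leach drug, and use an adjacent H&E as your map. Collect 0.5 to 2 mm² into low-binding tubes and inspect the caps to confirm capture. Sonicate for 10 minutes in 50 µL of 80% acetonitrile containing labeled internal standard, centrifuge, and dilute as needed.

Prepare calibrators in surrogate matrix, ideally the same organ from an animal at matched tissue loading. Diluted plasma also works if tissue QCs agree. Save true blank for selectivity, matrix effects and bridging QCs.

Run three batches with low, middle and high QCs, accepting 20% bias and CV (25% at the LLOQ). Check carryover, membrane blanks, and stability frozen and on the slide.

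Spikes cannot prove extraction or reveal earlier losses, so rehearse on dosed animal tissue, comparing microdissected sections with weighed homogenate from the same animals. Do this for each tissue type you can separate by hand, since unequal recovery can distort regional comparisons. Where the methods disagree, divide results by that tissue's section to homogenate ratio, confirmed on split biopsies if possible. Failing that, section frozen spiked homogenate, and report regional differences as unconfirmed. If regions are large, scraping by hand is a simpler alternative. State the assumed density and any corrections in the report.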